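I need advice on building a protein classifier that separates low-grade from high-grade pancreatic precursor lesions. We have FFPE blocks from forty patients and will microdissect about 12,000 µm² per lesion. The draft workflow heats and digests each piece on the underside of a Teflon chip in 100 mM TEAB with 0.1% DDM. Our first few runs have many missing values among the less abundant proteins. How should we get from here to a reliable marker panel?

Before preparing the cohort, remove the DDM and switch to 13 µL of 25 mM TEAB per lesion. A classifier cannot use proteins you never detect, and your buffer may be causing some of those gaps. Detergent earns its place in plastic tubes, but beneath Teflon there is probably little sticking to prevent. Identifications tend to drop as DDM increases, so merely trimming the dose is unlikely to be best. Imputation cannot restore the lost measurements.

Because this effect is not consistent across labs, verify it on spare pancreas. Run zero, 0.02% and 0.1% DDM in the dilute buffer, with five or more matched regions apiece, plus reagent and empty-membrane blanks. Use separate searches and judge depth, coefficients of variation and missed cleavages. If you want surface markers, count them specifically, since a trace of DDM can raise their share while shrinking the total.

Then freeze the protocol and balance grades across batches. Fit a penalised logistic regression, keeping filtering, imputation and feature selection inside cross-validation folds split by patient.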